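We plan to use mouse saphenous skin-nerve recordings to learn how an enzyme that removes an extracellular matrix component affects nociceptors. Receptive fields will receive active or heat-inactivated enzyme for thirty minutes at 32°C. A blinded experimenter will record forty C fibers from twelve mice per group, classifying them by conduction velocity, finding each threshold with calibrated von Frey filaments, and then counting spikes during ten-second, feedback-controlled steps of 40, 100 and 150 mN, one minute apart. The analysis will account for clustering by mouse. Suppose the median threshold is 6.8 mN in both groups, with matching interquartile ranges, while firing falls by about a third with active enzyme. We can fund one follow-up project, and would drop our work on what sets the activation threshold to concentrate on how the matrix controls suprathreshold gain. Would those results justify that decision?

The fall in firing would be persuasive, provided its confidence interval is reasonably narrow. Heat-inactivated enzyme controls for the incubation, blinding limits experimenter bias, and your analysis avoids treating fibers from one mouse as independent. Feedback control also means that softer skin would not simply receive less force.

Dropping the threshold work, though, requires evidence that threshold is unchanged. Von Frey filaments come in discrete steps, with neighbours in this range commonly differing by half or more. A reading of 6.8 mN means only that a fiber responded to that filament and not the one below. Medians and quartiles fall on or between the same few values, so they can match exactly when the underlying thresholds differ. A large shift would probably show with forty fibers per group, but a moderate one could be lost between coarse steps and sampling variation.

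Could a hidden shift matter beside a one-third loss of firing? Simply subtracting two or three millinewtons from the stimulus would do little at 100 or 150 mN, so that alone would not explain your result. But the matrix might transmit a fraction of the applied force to the ending. If digestion cut that fraction by about 30 percent, and firing were roughly proportional to force above threshold, spike counts would fall by about a third. A true threshold of 4.7 mN would meanwhile rise to 6.7, and both could be recorded as 6.8. One mechanism would then govern threshold and firing together, and you would have abandoned half of it because one measurement was coarser than the other. Your force steps cannot readily resolve this, since they start at about six times threshold.

A selective effect on gain remains quite plausible, but these results would not yet justify the choice. Add a slow force ramp with your feedback-controlled stimulator before the steps, recording the force at the first spike. Drop the threshold project only if the confidence interval from that measurement excludes a rise of roughly 40 percent.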